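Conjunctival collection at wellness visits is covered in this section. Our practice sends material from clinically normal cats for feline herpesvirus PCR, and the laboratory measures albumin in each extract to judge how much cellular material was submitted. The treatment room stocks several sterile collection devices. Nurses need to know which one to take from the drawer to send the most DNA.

1. Pass over the cervical brush. Stiffness helps detach cells, but yield also requires contact, retention and release.
2. Sample with a small flocked swab, because healthy feline conjunctiva gives it roughly five times more host DNA.
3. Confirm this with our supplies, as evidence across products is thin. Randomise the devices between each healthy cat's eyes and average brush Ct minus swab Ct. With perfect doubling, 2 raised to that average is the gain.
4. Report the benefit as DNA yield, because better virus detection has not been shown.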